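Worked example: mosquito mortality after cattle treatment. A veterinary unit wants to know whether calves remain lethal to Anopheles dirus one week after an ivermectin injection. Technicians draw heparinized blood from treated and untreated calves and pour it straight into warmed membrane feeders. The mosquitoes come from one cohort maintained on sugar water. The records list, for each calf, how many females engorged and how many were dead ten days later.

Begin by asking whether the assay meal represents a bite. A substitution of plasma would matter, because ivermectin in plasma is less lethal to An. dirus than the same concentration in whole blood. In An. minimus it is more lethal, so adjustments cannot pass between species. These feeders, however, received fresh, unseparated blood, and the standard comparison is valid.

Calculate the proportion dead for each calf, then average within treatment groups. With treated mortality T and control mortality b, the mortality attributable to treatment is (T − b) / (1 − b). Obtain a confidence interval using calves as the replicates, since mosquitoes fed from one animal share its drug level. An interval above zero supports continued killing at one week.

The sugar diet also calls for no adjustment. Reduced sensitivity is a concern when An. dirus receives multivitamins right up to the pre-feed fast. Laboratories that supplement should do so for just the first two days of adult life, and verify the still uncertain survival benefit against an unsupplemented cage.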